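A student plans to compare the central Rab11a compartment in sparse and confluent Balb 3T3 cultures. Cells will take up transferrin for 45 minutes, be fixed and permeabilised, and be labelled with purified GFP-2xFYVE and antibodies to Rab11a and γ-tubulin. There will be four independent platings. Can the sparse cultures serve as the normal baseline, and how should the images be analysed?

Both groups receive a probe that binds a functional component, an arrangement that can disturb even the controls. Recording pipettes, for instance, can undercount connections in brain slices, possibly because leaking nucleotides suppress transmission. Such interference requires the process to be running when the probe arrives.

Expressed in living fibroblasts, 2xFYVE sequesters PI3P and disperses Rab11a much as a Vps34 inhibitor does, even at lower expression and with normal transferrin release. Here it meets only fixed cells, whose traffic has already stopped.

The sparse cultures are therefore a valid baseline. The student should collect confocal stacks, locate each centrosome, and divide the background-corrected juxtanuclear Rab11a signal by the cell total, scoring subnuclear signal separately. She should then average cells within each culture and compare the two densities as four pairs.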